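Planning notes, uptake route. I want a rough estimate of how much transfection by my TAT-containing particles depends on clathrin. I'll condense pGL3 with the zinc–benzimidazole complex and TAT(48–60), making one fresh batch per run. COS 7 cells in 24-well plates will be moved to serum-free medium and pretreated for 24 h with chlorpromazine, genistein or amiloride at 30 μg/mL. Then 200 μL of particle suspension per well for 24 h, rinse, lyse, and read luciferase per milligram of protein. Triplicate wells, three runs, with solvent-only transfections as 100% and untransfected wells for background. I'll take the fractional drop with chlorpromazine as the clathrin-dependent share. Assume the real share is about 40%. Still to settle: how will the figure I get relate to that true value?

I'll follow a COS 7 cell through the chlorpromazine arm. It loses its serum and meets 30 μg/mL of drug, roughly 85 μM as the hydrochloride. Clathrin inhibition usually uses about 5–10 μg/mL for 30–60 minutes beforehand, and here there is no albumin to bind any of the excess. Within minutes, this cationic amphiphile enters the membranes and starts collecting in lysosomes. Coated pits are disrupted, as intended, but over the next hours I expect calmodulin inhibition, lysosomal and mitochondrial damage, rounding and leakage. By 24 hours, before any particles arrive, the cell is probably dead or detaching. Any survivor must then traffic, transcribe and translate the plasmid over another day.

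Could dividing by protein rescue the measurement? It would correct for modest cell loss if the remaining cells were healthy. But dying cells and debris contribute protein while making almost no luciferase, and nearly empty wells give a ratio of two background readings. The solvent controls suffer none of this drug injury. If a true block leaves 60% of the signal, merely halving expression in the remaining cells gives an apparent share of 70%. I expect much worse damage than that.

So I expect your figure to greatly overestimate the true 40%, probably reaching roughly 90–100% or becoming uninterpretable, and mostly reporting toxicity. I'd instead titrate chlorpromazine around 5–10 μg/mL, pretreat for 30 minutes, keep it present during a 2–4 hour particle exposure, then wash and allow expression in complete medium. I'd confirm that the chosen dose preserves viability and blocks transferrin uptake, and treat parallel wells only after particle removal to measure effects downstream of entry. The genistein and amiloride arms need the same shortened schedule and viability checks.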